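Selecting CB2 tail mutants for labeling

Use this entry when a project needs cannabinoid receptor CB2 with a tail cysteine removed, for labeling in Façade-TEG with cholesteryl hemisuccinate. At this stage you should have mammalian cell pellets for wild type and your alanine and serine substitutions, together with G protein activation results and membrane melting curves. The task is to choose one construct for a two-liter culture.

1. Purify wild type and every functional mutant into identical final buffer, because poor performers in membranes may be nearly normal in detergent.
2. Heat at 40–42 °C, move timed aliquots onto ice, and divide background-subtracted activity by its initial value. This exposes destabilization from palmitate loss, which membranes can conceal.
3. Map palmitate by tandem mass spectrometry, since melting curves cannot locate it. Omit reduction and alkylation to protect the thioester.
4. Choose by detergent stability, keeping the acylated cysteine. Repeat this for each new panel, because we do not know how often rankings reverse.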